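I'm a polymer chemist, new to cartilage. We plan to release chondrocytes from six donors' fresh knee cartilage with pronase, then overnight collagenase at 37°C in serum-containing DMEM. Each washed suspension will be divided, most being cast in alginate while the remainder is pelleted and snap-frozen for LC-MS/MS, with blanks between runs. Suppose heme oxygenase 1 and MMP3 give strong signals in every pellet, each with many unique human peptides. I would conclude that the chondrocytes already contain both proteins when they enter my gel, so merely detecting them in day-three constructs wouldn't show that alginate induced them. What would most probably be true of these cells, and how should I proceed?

The claim concerns what the cells contain as they enter the alginate, and the measurement comes from a portion of that same washed suspension. My first worry is the isolation, since a night in collagenase, stripped of matrix and in unfamiliar oxygen levels, could well induce both heme oxygenase 1 and MMP3. That would undermine a claim about chondrocytes inside the knee. But the split comes after digestion, so anything induced is shared by the pellet and the cells being cast.

Could the signals come from somewhere other than the cells? Serum is presumably bovine and the enzymes are bacterial, so neither plausibly explains many unique human peptides. Column carryover would show in the blanks. MMP3 is secreted, so some could be stuck to cell surfaces or residual matrix, but digestion and washing should reduce that, chondrocytes readily make it, and whatever remains bound enters the gel too. Heme oxygenase 1 is intracellular. Stray blood or synovial cells seem an unlikely source of strong signals in all six preparations of an avascular tissue.

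Could the proteins appear only after the split? Pelleting and snap-freezing leave too little time for substantial new synthesis, so the pellet should represent the starting material well.

I think it very likely that these cells already contain both proteins at casting, quite possibly in part because of isolation, and that detection on day three would not by itself show induction by alginate. Go ahead as planned, using each donor's pellet as the baseline for that donor's constructs.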